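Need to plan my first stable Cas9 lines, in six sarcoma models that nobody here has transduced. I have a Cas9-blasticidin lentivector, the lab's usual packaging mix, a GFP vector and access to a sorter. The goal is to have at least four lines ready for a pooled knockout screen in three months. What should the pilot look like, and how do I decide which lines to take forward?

I'd run a two-week pilot on all six, make polyclonal Cas9 pools, and choose on measured editing activity. Cas9 vectors give much lower titres than GFP vectors, so GFP will rank the lines but won't give you the Cas9 dose.

- In weeks 1 and 2, check identity and mycoplasma, record doubling times, and make one large batch of Cas9 virus. Run kill curves for blasticidin (1 to 20 µg/ml, 7 to 10 days) and the library's antibiotic, usually puromycin (0.25 to 5 µg/ml, 3 days). Test five threefold dilutions of GFP virus with 0, 4 and 8 µg/ml polybrene, with and without spinning at 900 g for an hour. Read GFP and viability on day three.
- In weeks 3 to 5, transduce with three Cas9 doses under each line's best conditions. Start blasticidin after 48 hours and continue until untransduced controls are dead. Keep a pool with roughly 30 to 50% initial survival, and freeze vials early.
- In weeks 6 to 8, measure editing with a reporter carrying GFP and a guide against it, using parental cells as the control. Read GFP loss 10 to 14 days after transduction. Order this reporter now.
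- In weeks 9 to 12, titrate the actual library to about 30% transduction in each line, then expand and bank.

Take forward lines with at least 70 to 80% knockout, near-parental growth and ideally a doubling time under about 60 hours. Check that the scale is feasible too: 80,000 guides at 500-fold coverage and 30% transduction means about 130 million cells per replicate, which is a lot of flasks for large, flat sarcoma cells.

If editing is weak, raise the blasticidin or retransduce with concentrated virus. A fluorescently marked Cas9 vector would let you sort high expressers instead. Avoid single clones, whose quirks can dominate a screen. Keep all six going until the editing results are in, since one or two may well drop out.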